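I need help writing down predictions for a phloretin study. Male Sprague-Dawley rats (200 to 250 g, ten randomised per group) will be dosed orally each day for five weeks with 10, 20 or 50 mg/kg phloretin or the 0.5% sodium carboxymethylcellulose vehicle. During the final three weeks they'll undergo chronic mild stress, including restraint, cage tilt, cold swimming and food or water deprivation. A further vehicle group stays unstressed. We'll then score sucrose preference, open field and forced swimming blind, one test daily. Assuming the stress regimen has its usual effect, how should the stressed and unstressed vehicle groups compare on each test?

Each score begins with the rat's motivation and passes through a behaviour that other influences can also alter. For sucrose preference, reward sensitivity becomes licking, then fluid lost from two bottles, and finally sucrose intake divided by total intake. Fluid can also leave by dripping, and drinking can reflect thirst or hunger after deprivation. Drips are normally small beside intake and affect both groups, while the ratio removes most of the effect of body size and overall thirst. With the same pre-test deprivation in both groups, these influences are unlikely to erase a typical fall of roughly 15 to 25 percentage points.

In the open field, exploration becomes movement and then counts of crossings and rears. Time diverted into freezing or lingering by the walls lowers exploration scores. Stress sometimes produces hyperactivity, particularly under bright light, so total movement is the least certain prediction, although a reduction is usual with this kind of regimen.

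In forced swimming, time is divided among climbing, swimming and floating, and the score retains the floating. Only the stressed rats will have had repeated cold swims, so some floating could be learned. That could contribute appreciably, but it pushes in the expected direction. To reverse the comparison, earlier swims would have to train sustained struggling, whereas repeated inescapable swimming generally promotes immobility. It limits interpreting the score as despair without changing the prediction. Testing on separate days, with swimming last, keeps that test from disturbing the others.

Compared with unstressed vehicle rats, stressed vehicle rats should therefore show lower sucrose preference, roughly 55 to 70% against 80 to 90%. They should make fewer open-field crossings and rears, probably with less time in the centre, and spend longer immobile in the forced swim, with correspondingly less active swimming or climbing.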